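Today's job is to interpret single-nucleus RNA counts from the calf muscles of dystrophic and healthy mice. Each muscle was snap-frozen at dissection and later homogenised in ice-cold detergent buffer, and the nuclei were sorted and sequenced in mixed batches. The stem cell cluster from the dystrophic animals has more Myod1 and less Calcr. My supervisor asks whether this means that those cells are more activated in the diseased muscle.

A hasty conclusion can credit the animal with activation that really happened in the tube. That risk arises when living stem cells undergo warm enzymatic digestion, which triggers p38 and JNK and calls for a short digest with both kinases inhibited. Our tissue went straight from frozen to cold lysis, so no living cell was ever digested. I can read the difference as biological. I will sum the cluster's counts per mouse, run the standard differential expression test and report greater activation if the pattern holds across animals.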